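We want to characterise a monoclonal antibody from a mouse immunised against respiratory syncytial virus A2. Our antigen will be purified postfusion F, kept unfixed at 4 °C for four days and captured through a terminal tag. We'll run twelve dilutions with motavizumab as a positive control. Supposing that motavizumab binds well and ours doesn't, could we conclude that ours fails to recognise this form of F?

**Best answer:** People often worry that adsorption to plastic distorts an antigen, but you are capturing yours by its tag.

Four days without stabilisation also catches the eye, because a molecule poised to rearrange can do so in storage, taking its binding sites with it. On unfixed A2 particles, prefusion F almost disappears after three days in the refrigerator, making good prefusion-specific antibodies look inactive.

That process needs a supply of the earlier form, and you have none. Postfusion F is the stable end product of an irreversible change, so it has no such refolding left to do.

Go ahead with the refrigerated protein, without fixing it or hurrying the assay. With your usual detection controls working, that result would mean that your antibody does not detectably bind this postfusion F over the concentrations tested.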